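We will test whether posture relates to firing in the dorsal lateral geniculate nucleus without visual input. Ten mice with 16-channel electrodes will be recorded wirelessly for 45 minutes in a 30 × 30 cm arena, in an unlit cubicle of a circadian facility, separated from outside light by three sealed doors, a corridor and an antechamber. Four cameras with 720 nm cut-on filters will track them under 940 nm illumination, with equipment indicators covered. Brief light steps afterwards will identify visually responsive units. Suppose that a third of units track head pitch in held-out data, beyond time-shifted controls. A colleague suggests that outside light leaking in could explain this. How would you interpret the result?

I picture what the mouse's retina experiences. It goes from handling into darkness, and over the next 45 minutes its rods become increasingly sensitive. If there were a faint glow somewhere, raising and lowering the head would sweep it across the retina, producing firing tied to pitch. That would survive both held-out testing and time shifts, so the suggestion deserves a physical answer.

Outside light, though, would have to pass three sealed doors, a corridor and an antechamber, in a facility built to exclude it. The losses at those barriers multiply. What remained would need to rise above the rods' spontaneous noise and provide enough spatial contrast to modulate a third of the units. With equipment indicators covered as well, I find that very unlikely.

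The brightest source the mouse actually faces is the tracking illumination. The camera filters do nothing to protect its eyes, so what matters is the emitted wavelength. At 940 nm, rhodopsin sensitivity is roughly ten or more orders of magnitude below its peak, and ordinary 940 nm LEDs emit very little at wavelengths mice see well. At normal tracking intensities, I would not expect useful vision even after dark adaptation. The light steps come afterwards, so they cannot affect the earlier recording.

Meanwhile, the mouse is rearing, sniffing and pausing, and its geniculate receives brainstem, collicular and cortical input throughout. Pitch may partly stand in for movement or arousal, which affects the explanation for the signal without making it visual.

I would interpret the result as posture-related firing in the dorsal lateral geniculate nucleus in the absence of visual stimulation, with light leakage an implausible cause. The light steps will show which of those units also respond visually. Before claiming a specific code for pitch, I would check that it adds predictive power beyond overall movement.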